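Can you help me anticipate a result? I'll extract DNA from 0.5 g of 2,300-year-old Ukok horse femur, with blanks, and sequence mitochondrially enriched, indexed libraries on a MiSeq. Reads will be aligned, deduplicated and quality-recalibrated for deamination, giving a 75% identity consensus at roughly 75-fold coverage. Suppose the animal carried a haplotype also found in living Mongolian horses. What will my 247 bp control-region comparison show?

I'm comparing an ancient consensus with modern sequences, so post-mortem damage affects only one side and won't cancel. Cytosine deamination produces C-to-T and G-to-A changes, which resemble the transitions separating horse haplotypes. Could it make a familiar haplotype look new?

For a wrong base to pass the 75% threshold at 75-fold deduplicated coverage, about 56 independent molecules would need the same error. Even an ambiguous call would need about 19 discordant reads. Damage concentrates at fragment ends, while any given position falls in the interior of most reads covering it. I'd therefore expect roughly a few percent of reads to be altered at a susceptible site, with recalibration reducing their influence further.

I also wonder whether capture or mapping leaves this stretch with less coverage than average. Even 20-fold would comfortably outvote that damage, though, so I'd simply check local depth and confirm that the blanks are clean.

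I expect the 247 bp sequence to match the haplotype in living Mongolian horses exactly, with no damage-induced differences. That would show a shared maternal haplotype over this short segment, although the full mitochondrial genomes could differ and the match alone wouldn't establish direct descent.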